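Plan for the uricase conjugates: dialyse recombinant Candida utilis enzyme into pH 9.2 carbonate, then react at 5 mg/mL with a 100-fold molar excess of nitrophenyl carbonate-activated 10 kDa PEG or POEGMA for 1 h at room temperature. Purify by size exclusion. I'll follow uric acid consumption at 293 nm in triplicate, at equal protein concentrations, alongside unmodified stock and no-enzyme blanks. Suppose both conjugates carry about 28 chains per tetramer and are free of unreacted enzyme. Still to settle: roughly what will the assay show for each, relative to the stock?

Activity depends on whether the tetramer survives coupling and whether urate can still reach the active sites.

The coupling conditions are mild for this enzyme. Candida uricase works best at around pH 8.5 and tolerates moderately alkaline buffers well, so dialysis at pH 9.2 and an hour of reaction at room temperature should cause little unfolding. Nitrophenyl carbonates react mainly with exposed amines. Twenty-eight chains per tetramer means seven per subunit, a minority of the available lysines, and the buried catalytic residues should largely escape modification.

The coat is substantial, at about 280 kDa of polymer on roughly 135 kDa of protein. To slow the reaction, though, it would have to obstruct urate, which is only 168 Da, or oxygen. Both polymers form hydrated layers that hinder approaching proteins but let molecules this small through readily. Uricase also turns over only some ten times per second per site, so slightly slower diffusion would hardly register. POEGMA's more compact shape should not change that.

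Size exclusion removes the released nitrophenol, and matching on protein concentration puts the same number of active sites in each reaction. With no unreacted enzyme present, the measured rates belong to the conjugates.

Both conjugates should therefore give initial declines at 293 nm close to that of the stock, roughly 80–100% of its rate, with little difference between PEG and POEGMA and essentially flat blanks.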